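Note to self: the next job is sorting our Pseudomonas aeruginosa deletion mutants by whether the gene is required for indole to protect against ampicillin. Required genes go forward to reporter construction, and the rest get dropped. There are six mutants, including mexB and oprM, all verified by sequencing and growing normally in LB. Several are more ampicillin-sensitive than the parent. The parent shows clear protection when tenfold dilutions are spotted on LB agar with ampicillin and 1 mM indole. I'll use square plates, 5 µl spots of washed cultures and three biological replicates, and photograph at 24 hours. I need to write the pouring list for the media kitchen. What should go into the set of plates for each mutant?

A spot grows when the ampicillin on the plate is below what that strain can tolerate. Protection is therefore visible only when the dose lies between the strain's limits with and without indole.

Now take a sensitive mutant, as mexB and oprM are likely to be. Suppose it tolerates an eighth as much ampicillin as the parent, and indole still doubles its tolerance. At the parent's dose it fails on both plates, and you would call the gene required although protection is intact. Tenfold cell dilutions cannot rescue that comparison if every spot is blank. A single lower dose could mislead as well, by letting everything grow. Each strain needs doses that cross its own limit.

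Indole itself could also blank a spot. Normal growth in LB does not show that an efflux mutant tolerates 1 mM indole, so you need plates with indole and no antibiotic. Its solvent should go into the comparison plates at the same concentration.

Now ask what a negative result at 1 mM would prove. You know that concentration suits the parent, but a deletion could change how much indole a cell retains or how much help it needs. The protective range might then lie elsewhere, even though the mutant grows well on indole alone. Calling a gene required means that protection is gone, and one concentration cannot show that. These facts do not tell you which way any mutant will shift, so look on both sides.

I would ask for six indole levels, namely 0, 0.1, 0.25, 0.5, 1 and 2 mM, all with equal solvent. Pour each without ampicillin and with eight twofold steps running down from twice the parent's working dose. All six mutants fit beside the parent, so you need 54 plates per replicate, or 162 in total. Seal each indole level in its own bag, since vapour could blur the series.

Read each strain at an ampicillin dose that sharply inhibits it without indole. Drop the gene if any indole level reproducibly restores growth, and advance it only if none of the tolerated levels does. I am confident that protection rules out a requirement, and somewhat less sure of negatives, which cover only these doses.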